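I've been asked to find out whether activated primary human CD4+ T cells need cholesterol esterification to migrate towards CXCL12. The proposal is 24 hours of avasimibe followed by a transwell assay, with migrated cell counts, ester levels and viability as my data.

Fewer migrating cells wouldn't settle this. Avasimibe also suppresses glucosylceramide synthase in these cells, so I expect less plasma membrane hexosylceramide, along with more ceramide. I'll measure both.

Beside vehicle and avasimibe, I need pactimibe, which blocks esterification without detectably suppressing the synthase, at a non-toxic dose giving equal ester loss. I also need eliglustat to inhibit the synthase, as PDMP is too unselective.

If only eliglustat copies the migration effect, I'll favour the synthase. If both do, both pathways may matter. If only pactimibe does, leaving sphingolipids unchanged, I'll favour esterification.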